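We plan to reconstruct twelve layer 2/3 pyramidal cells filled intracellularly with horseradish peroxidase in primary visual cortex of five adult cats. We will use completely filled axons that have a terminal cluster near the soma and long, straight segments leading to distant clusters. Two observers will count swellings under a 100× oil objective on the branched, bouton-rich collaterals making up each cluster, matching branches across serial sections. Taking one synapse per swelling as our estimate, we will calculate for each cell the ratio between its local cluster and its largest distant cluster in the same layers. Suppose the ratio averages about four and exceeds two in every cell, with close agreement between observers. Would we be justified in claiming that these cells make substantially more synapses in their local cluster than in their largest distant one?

The most direct way to inflate your ratio would be to lose boutons far from the soma, since peroxidase has farther to travel and faint terminals are easy to miss. You are restricting the analysis to completely filled axons, though, and matching branches through serial sections, which guards against both dropped collaterals and double counting. Shrinkage alters lengths and densities but leaves the total number of swellings unchanged.

What about synapses on the long, straight segments you won't count? Those trunks are often myelinated and generally bear few boutons compared with the terminal branches. Any synapses along the stretch between clusters also belong to neither of the two things you are comparing. They would matter for a cell's total output, but hardly for this ratio.

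A swelling is admittedly an imperfect stand-in for a synapse. Some make two, some make none, and some synapses occur without an obvious swelling, and agreement between observers cannot correct any of that. However, an error shared by both clusters cancels. To erase a fourfold difference, distant swellings would need to represent four times as many synapses each as local ones, and more than twice as many even in your weakest case. These are branches of the same axon in the same layers, and cortical pyramidal boutons usually make a single synapse. A small difference is possible, but one of that size is implausible, so I would not ask you for electron microscopy.

Twelve cells from five cats are not twelve independent animals, but with every cell above two, no unusual cat could be carrying the result. Your wording also stays within the sample. It concerns cells with this clustered form and compares the local cluster with the largest distant one, without implying that it outweighs all the distant clusters combined.

Yes, you would be justified, and I would proceed as planned. Give the figure of four as an estimate from bouton counts. The exact synaptic ratio may differ somewhat, but I would be confident of a substantial local excess.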